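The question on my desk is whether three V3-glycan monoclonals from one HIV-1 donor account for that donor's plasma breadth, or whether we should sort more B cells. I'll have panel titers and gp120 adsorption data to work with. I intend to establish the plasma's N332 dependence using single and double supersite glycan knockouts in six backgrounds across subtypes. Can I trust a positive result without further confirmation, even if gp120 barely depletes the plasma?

Yes. If the knockouts cut ID50 more than 2-fold in at least four of my six backgrounds, neutralization depends on those glycans. I don't need adsorption to agree. Some broad N332-dependent plasmas stay potent after gp120 has cleared all the binding that ELISA can detect. Trusting the beads could make me dismiss the monoclonals as a minor part of the response.

That answers the glycan question, though it doesn't pin down the epitope or show that these three antibodies supply the breadth. Other knockout designs might serve equally well, but this one is workable, so I'll build on it.

First, I'll run plasma and monoclonals against each wild type and its mutants together. For plasma I'll divide wild-type ID50 by mutant ID50, and for antibodies I'll divide mutant IC50 by wild-type IC50. Then I can see whether they need the same glycans in the same viruses.

Second, I'll test the antibodies, singly and pooled, across the full panel and list the viruses that only the plasma neutralizes. Apex, gp120-gp41 interface and membrane-proximal mapping will go alongside, accepting that some activity may stay unassigned.

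Third, I'll work out what the adsorption means for this donor, since in some labs gp120 strips out most such activity and in others it often doesn't. If depletion is slight, I'll choose a background with a knockout effect above 2-fold and titrate adsorbed and control-bead plasma side by side on wild type and mutant. An effect persisting above 2-fold tells me the beads missed N332-dependent activity. A reduced wild-type titer with the effect gone tells me they took it out for that virus, and the rest belongs to other sites.

If the pool reproduces the plasma's coverage and glycan dependence, with no sign of another broad specificity, I'll report that it largely explains the breadth. If substantial activity is left over, I'll schedule another sort.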